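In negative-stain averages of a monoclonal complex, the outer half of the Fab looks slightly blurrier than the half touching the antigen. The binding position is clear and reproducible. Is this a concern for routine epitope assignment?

No, that is normal, and a clear, reproducible binding position is enough for routine epitope assignment. The half touching the antigen contains the variable domains, which are held in place by the binding interface. The outer half contains the constant domains, which can move around the Fab elbow and so smear a little when averaged. Small alignment errors also grow with distance from the particle center, adding to the blur.

Go ahead and assign the epitope from where the Fab meets the antigen, ideally using several views or a 3D reconstruction, since a single projection can mislead. If you dock a model, fit the antigen first and let the variable domains guide Fab placement. A poorer fit at the outer end is acceptable, particularly as your model may have a different elbow angle. Report the region and approximate approach angle, as negative stain cannot identify individual contact residues.

You would only need to look further if the whole Fab fanned out from its base or appeared at different sites, in which case further classification would help separate the states. Nothing you describe calls for new grids or more data.

When making figures, check that the box and circular mask comfortably clear the Fab tip, and lower the contour slightly if the constant domains look small in the 3D map.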